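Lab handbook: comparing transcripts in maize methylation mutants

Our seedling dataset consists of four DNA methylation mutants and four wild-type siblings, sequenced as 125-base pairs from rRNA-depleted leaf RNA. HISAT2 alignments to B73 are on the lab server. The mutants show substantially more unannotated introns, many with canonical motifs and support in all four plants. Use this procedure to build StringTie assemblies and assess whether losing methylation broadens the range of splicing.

1. **Run EASTR on each alignment file before StringTie.** HISAT2, like STAR, can invent an intron by dividing an imperfectly matching read between neighboring repeat copies. Mutants that transcribe more transposons supply more such reads. Good motifs, long overhangs and replication cannot exclude this. Steps 2–5 describe the test.

2. **Compare the flanks, because the error depends on their resemblance.** Align 100-base windows centered on the donor and acceptor using minimap2 (k-mer 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32, extension 2/1). Junctions with no alignment stay.

3. **Measure copy number, because resemblance alone is insufficient.** With Bowtie2, count end-to-end genome hits for each aligned segment's central 30 bases and for a hybrid of the 15 exonic bases from each side. A hybrid hit shows that the sequence exists without splicing.

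4. **Judge two-anchored matches first, as these are easiest to misalign.** Their similarity reaches at least seven bases to each side of both sites, and their starts are offset by less than 14 bases. Flag them if both segments map repeatedly or the hybrid maps contiguously.

5. **Protect duplicated exons.** Among other matches, spare those offset by 43 bases or more with no hybrid hit. Flag the rest only if each segment has roughly ten hits or more. Never delete everything overlapping a transposon, since some of that splicing is real.

6. **Drop the flagged alignments and screen the guide annotation.** Catalogs contain suspect introns too.

7. **Audit the removals.** They should be mostly unannotated and score poorly with a splice predictor suitable for plants. Assemble before and after filtering, expecting unannotated introns to fall by a few percent and reference transcripts to barely change. Examine any lost tandem genes.

8. **Report flagged fractions by genotype and recount distinct junctions.** Only the surviving excess merits a biological explanation. Flags indicate probable artifacts and rest mainly on agreement with annotation, so test important survivors by RT-PCR and sequencing.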